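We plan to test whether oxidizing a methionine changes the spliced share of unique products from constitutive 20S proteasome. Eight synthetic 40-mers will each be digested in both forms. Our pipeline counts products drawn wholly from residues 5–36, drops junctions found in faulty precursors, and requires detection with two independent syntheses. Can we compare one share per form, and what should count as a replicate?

Before choosing replicates, I would ask whether anything incidental could move that share. DNA vectors, for example, can seem better delivered merely because their reporter is brighter, probably by making faint cells countable.

In proteasome digests, the usual culprit is the proportion of products retaining a substrate end. These are about half spliced, against roughly 13% of internal products, which is probably why short substrates score higher. That distortion needs terminal products in the tally. Yours can contain neither residue 1 nor residue 40, so every counted product is internal. Your pipeline also already addresses digested impurities, which mimic splicing and escape enzyme-free controls.

Go ahead with one share per form. Take the oxidized-minus-unoxidized difference for each sequence, treat the eight sequences as your replicates, and resample whole pairs for a confidence interval.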